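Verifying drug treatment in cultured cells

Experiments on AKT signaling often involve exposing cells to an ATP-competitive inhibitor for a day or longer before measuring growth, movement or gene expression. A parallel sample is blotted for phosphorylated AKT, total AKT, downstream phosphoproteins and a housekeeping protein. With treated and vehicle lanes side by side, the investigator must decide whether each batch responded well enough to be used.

Base acceptance on reduced downstream phosphorylation, and assess loading with actin or a total protein stain. The familiar requirement that the total kinase remain constant is unsuitable, because sustained exposure can reduce AKT abundance. Capivasertib at 25–50 µM for 24 hours is one treatment that can do so. Since some cells retain their AKT, the criterion should permit this loss without demanding it.

Divide every band by its loading control, then divide the treated value by the vehicle value. A batch passes when loading is even and pS6 is reduced, with pPRAS40 or pGSK3β as confirmation. Weaker AKT and pS6 beside intact actin fit a drug response, whereas fading of every band suggests underloading, degradation or cell death. Avoid relying on pAKT/total AKT, which climbs whenever its denominator alone shrinks.

No general magnitude of AKT loss is established. Set limits beforehand from about three pilots for each drug, line, dose and duration, with viability measured in parallel. These also establish the direction of pAKT, which commonly increases but can decrease.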